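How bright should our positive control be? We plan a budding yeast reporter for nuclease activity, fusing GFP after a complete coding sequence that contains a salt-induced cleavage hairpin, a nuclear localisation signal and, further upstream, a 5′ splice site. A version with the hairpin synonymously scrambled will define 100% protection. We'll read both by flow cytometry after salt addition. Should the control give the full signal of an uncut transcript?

Best answer: Your scale assumes that the control differs in just one respect. Yet scrambling a recognition element produces a new sequence, which may be a substrate for something else, and a standard that suffers its own losses sets the ceiling too low.

Here, the scrambled bases might offer the upstream splice site an acceptor, probably leading to decay. If so, expect a control that is too dim, by an unpredictable amount, and an underestimate of what the nuclease removes.

Being synonymous and uncleavable doesn't guarantee protection from spliceosome-mediated decay. Screen the design for added CAG or TAG motifs behind pyrimidine-rich tracts, and choose codons that avoid them. Compare its fluorescence with that of a short in-frame hairpin-tip deletion. If it is dimmer, disable the donor in the scrambled and original reporters; splicing predicts recovery mainly in the scrambled one. Define 100% with a construct that shows no new junctions by RT-PCR.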